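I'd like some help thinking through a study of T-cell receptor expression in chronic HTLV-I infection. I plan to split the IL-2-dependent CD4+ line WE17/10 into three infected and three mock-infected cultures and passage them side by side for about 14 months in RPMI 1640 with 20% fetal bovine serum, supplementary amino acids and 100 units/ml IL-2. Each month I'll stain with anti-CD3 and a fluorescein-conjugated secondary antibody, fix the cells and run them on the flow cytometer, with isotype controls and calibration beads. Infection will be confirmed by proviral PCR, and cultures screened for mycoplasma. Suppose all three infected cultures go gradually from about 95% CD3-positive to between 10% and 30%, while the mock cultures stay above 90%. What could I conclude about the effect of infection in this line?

The fluorescence reports antibody bound to CD3 on the surface of intact cells. Because CD3 reaches the surface together with the T-cell receptor, it is a sound proxy for the assembled complex.

Prolonged passage could lower this signal through drift or outgrowth of CD3-negative variants. If the virus had no effect, however, the mock cultures should be equally susceptible. They share the medium, IL-2 and 14 months of handling, yet lose at most about five percentage points, against 65–85 in every infected culture. Passage alone is therefore an implausible explanation.

Failing antibody or instrument drift could also hide CD3, but either would affect the mocks stained alongside, and the beads track instrument sensitivity. With ordinary gating on intact cells, neither staining background nor debris should produce so large and gradual a divergence.

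The supported conclusion is that chronic HTLV-I infection causes progressive loss of surface CD3, and by inference the T-cell receptor complex, from most cells in WE17/10 cultures under these conditions. The mechanism remains open: infection could reduce transcription, assembly or surface delivery, or favour the outgrowth of CD3-low cells. Any of these would still be an effect of infection in this line.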